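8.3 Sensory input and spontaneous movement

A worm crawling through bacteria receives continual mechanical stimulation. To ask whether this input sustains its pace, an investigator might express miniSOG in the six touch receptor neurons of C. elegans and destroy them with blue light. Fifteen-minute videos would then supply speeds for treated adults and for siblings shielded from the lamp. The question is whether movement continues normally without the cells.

Shielded siblings must be shown to be healthy before they serve as the standard. Animals with miniSOG in touch neurons can crawl poorly in darkness, and equal speeds may then reflect impairment in both groups. The observation derives from one strain and is not consistent between laboratories, so investigators should test their own.

Compare dark carriers with both transgene-free siblings and wild type, accounting for plate effects. Use young adult hermaphrodites on food, settled for 30 minutes and filmed under red light. These conditions matter because touch-insensitive mutants show a much smaller deficit off food, and mutant males stay active. A mec-4 control should be slow.

Carriers that match both references are suitable for ablation, with illuminated noncarriers controlling for light. When carriers are slower, replace the line or silence the neurons acutely with ACR1, which slows crawling under green light but not red. For this, keep L4 larvae on 0.1 mM all-trans retinal for 16 hours, then compare 519 nm (0.15 μW/mm²) with 629 nm (0.11 μW/mm²), including controls without retinal and without the expression driver.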